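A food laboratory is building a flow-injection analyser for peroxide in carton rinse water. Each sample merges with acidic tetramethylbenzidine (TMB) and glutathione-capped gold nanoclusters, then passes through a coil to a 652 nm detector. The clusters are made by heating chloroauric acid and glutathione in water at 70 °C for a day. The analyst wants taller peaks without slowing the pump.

Remake the clusters, adding NaOH to about pH 10 before heating.

**1. Why change the synthesis before lengthening the coil?**
Unadjusted, the mixture sits near pH 2. Alkaline growth gives roughly thirty times the catalytic activity, although peak heights may gain less.

**2. Would size or ligand content identify the better catalyst?**
No, both remain similar. Evidence for the gain is limited, so compare old and new batches by initial rate at equal gold concentration.

**3. Should the flowing reagents also be alkaline?**
No, keep them near pH 3, because TMB oxidation slows even at neutrality.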